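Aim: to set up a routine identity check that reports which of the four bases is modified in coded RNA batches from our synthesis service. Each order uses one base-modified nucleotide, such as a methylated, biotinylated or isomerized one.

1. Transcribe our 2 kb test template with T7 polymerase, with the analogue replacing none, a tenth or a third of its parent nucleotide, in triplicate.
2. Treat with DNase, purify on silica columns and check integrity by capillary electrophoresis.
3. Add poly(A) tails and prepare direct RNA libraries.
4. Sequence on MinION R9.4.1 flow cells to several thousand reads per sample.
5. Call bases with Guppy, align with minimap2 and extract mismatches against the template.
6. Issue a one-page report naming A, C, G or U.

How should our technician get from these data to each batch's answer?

The tempting approach is to total the mismatches and name the base with the most. A wrong report could follow even from intact RNA and deep sequencing, because direct RNA reads on R9.4.1 have substantial errors that differ by base and sequence context. The unmodified transcript addresses this, provided its error rate is subtracted position by position under identical Guppy settings. Mismatches must also be grouped by the template base, since pseudouridine, for example, is often called as C.

A less visible problem survives that subtraction. The pore senses roughly five nucleotides at once, so an analogue can cause miscalls at its unmodified neighbours while being called correctly itself. The largest excess could therefore fall on the wrong letter. That error would repeat across triplicates and grow with dose, making it look convincing. Averaging over 2 kb should spread neighbour errors among the four bases, but the basecaller's preferences need not cancel. The risk is modest for analogues that are strongly miscalled themselves, and greater for those with diffuse effects. The useful distinction is that stretches lacking the modified base should stay near baseline.

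Biotinylated nucleotides raise another possibility. Poor incorporation or pore stalling could leave mostly lightly modified molecules among the aligned reads, while subtle methylations may barely alter calls. Both would give a weak dose response, which cannot establish that the analogue is absent. Tailing is of little concern, because the added adenosines fall outside the reference.

The technician should calculate excess mismatch at each position, then apply two precautions. First, regress that excess on the counts of A, C, G and U in the surrounding five-base template window, and name the base whose contribution is positive and rises with dose. Second, set the required winning margin using known batches of each analogue offered, reporting anything below it as undetermined. This is very likely safer than ranking raw mismatches, although some chemistries may remain unreadable.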